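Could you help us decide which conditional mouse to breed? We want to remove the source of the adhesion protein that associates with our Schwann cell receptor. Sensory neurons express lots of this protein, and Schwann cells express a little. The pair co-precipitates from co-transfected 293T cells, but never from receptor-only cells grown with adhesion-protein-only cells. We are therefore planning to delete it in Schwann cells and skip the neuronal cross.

A receptor may capture a neighbour's protein only when its own cell also carries that protein. Schwann cells have both, so your negative mix cannot exclude neurons as a source.

Before dropping that cross, co-culture cells expressing receptor plus Myc-tagged adhesion protein with cells expressing only an HA-tagged version. Precipitate the receptor and blot for HA, which identifies the neighbour's contribution. Compare against your original mix, receptor-free and HA-free controls, and lysates pooled afterwards.

This requirement is sparsely documented, but specific HA recovery would justify keeping both crosses. The mice must then establish physiological importance.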